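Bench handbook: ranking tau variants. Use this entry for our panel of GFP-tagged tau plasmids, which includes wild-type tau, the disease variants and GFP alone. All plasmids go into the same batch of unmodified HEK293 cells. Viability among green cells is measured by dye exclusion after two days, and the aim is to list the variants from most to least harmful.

These readings combine the general cost of expression with each protein's own effect. When lines differ in proteostasis, a control can harm just one and distort their comparison. Here there is a single, unmodified line, so proceed normally.

1. Divide each construct's viable fraction by that of GFP alone. All share this denominator, so it cannot alter their order.
2. Rank the ratios across independent transfections, because small differences may be noise.
3. Compare each variant with wild-type tau to identify harm due to the mutation.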